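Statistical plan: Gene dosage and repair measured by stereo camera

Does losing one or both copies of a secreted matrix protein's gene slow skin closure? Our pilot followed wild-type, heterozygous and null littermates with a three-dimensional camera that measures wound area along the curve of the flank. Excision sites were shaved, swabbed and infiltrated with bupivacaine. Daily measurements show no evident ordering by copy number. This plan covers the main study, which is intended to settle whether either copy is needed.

All three pilot groups had bupivacaine in the tissue being measured. Its effect on closure can persist for days and can bring faster genotypes level with slower ones, although the last day of healing stays the same. A flat dosage response under the drug cannot show that the gene is unnecessary, however large the study.

**Allocation.** The decisive change is to include wounds made without it. Each genotype will be randomised to saline or bupivacaine, giving six concurrent arms. Veterinary staff will specify a common alternative analgesic, whose own possible influence on repair we will acknowledge.

**Outcome.** With A(t) as the area on day t, we define f(t) = A(t)/A(0) and area under the curve as Σ[f(t) + f(t+1)]/2. Days 0–5 will be primary and the full course secondary.

**Contrast.** Each animal contributes one value. We will report (null − wild type, saline) − (null − wild type, bupivacaine) with its confidence interval, and then the equivalent for heterozygotes. Sample size will be calculated for this interaction using pilot variance.

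**Interpretation.** Masking will be supported if drug-treated wild types lag behind saline-treated wild types and the genotypes draw together. Close agreement under saline, with narrow intervals, would support little early contribution in this strain.

**Confirmation.** We will assay the protein in wild-type skin and examine a second background before making general claims, since low expression may leave little to lose. Any deficit will be tested by applying purified protein to one wound and vehicle to its partner on the same mouse.

**Pilot reporting.** We will state that no dosage effect was detected under local bupivacaine, that the drug could conceal one, and that the question remains open.

**Uncertainty.** Support for masking covers few conditions, and results differ between laboratories. We are retaining the bupivacaine arms to check whether it occurs in ours.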